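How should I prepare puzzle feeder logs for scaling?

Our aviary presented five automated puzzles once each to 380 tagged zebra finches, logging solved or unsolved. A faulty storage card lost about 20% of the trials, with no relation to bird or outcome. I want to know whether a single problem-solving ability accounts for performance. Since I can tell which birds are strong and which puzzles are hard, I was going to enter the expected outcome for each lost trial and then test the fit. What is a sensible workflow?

Best answer: Leave the lost trials marked as missing. Your puzzles are statistically a yes/no questionnaire, with birds as respondents, and you can fit a Rasch model without a full grid.

Think of birds with a 70% chance of opening a feeder. About three in ten should fail, yet your rule would record success for all of them. The entries would be too orderly for the model, however you refitted it. At your rate of loss, the Q1 test of observed against expected successes in each score group could well reject a true model more often than not. The card's having failed randomly offers no protection.

Start by estimating the model from all surviving trials with marginal maximum likelihood. Run Q1 on that fit, where false alarms should be far closer to 5%, though perhaps double it. For the scalability coefficient H, tabulate each pair of puzzles using birds with both outcomes.

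Should another program need the gaps filled, take each bird's ability θ and each puzzle's difficulty δ and compute p = 1/(1 + exp(δ − θ)). Generate a uniform number between 0 and 1, and enter "solved" if it falls below p. Restrict this to birds with at least three logged trials, and keep the remaining birds' real outcomes. Quote difficulties from the unfilled fit, as filling alters their spacing.

Next, repeat Q1 on birds with all five records. This is a useful second opinion, although only about a third will qualify.

Finally, generate artificial flocks from your fitted model and erase 20% of their trials, first randomly and then, as a stress test, preferentially among weak solvers. Put each through the whole workflow. Compare rejection rate, H, reliability, ability variance and difficulty spread before and after erasure. Do this before retiring a puzzle, because the rough sizes above rest on limited evidence and may differ with your software.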